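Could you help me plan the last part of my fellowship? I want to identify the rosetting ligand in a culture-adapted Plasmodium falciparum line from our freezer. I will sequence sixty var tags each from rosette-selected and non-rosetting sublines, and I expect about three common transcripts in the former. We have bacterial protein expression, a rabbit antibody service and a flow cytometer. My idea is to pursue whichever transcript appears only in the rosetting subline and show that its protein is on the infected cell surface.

Put every abundant, enriched variant through erythrocyte binding and rosette disruption assays, including any transcribed weakly in your non-rosetting subline. One of those can be the ligand even when antibodies to the exclusive variant stain nearly all mature infected cells. This is known from a single cultured line, and in other lines the exclusive transcript does encode a binder, so keep your favourite in the comparison.

First, build the shortlist from both profiles. Sixty tags cannot distinguish an absent transcript from a rare one. Do not filter by head structure either, because some rosetting variants lack the classical types.

Second, express each NTS-DBLα, the usual erythrocyte-binding region, and raise IgG against it. Stain live infected cells from both sublines. If two antibodies each stain most cells, repeat with antibodies to the adjacent CIDR domains. The same pattern makes cross-reactivity less likely. The cells might be displaying both variants, but staining will not tell you which is adhesive.

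Third, incubate uninfected erythrocytes with each protein at 100 µg/ml for one hour on ice. Detect bound protein with domain-specific IgG on your cytometer, including known binding and non-binding domains as controls.

Fourth, compare the antibodies side by side on the rosetting subline at 0.1–100 µg/ml for one hour at 37°C, with irrelevant and non-immune IgG. Count the rosettes that remain. Blocking antibodies abolish them at 10–100 µg/ml.

Finally, read the assays together. Failed disruption alone is no reason for rejection, since antibodies to at least one true binding domain do not block. If none of yours blocks, or rosetting is too low to test, rely mainly on binding. Should one enriched transcript dominate after all, still confirm its function. Keep every binder, set aside a variant that fails both assays when another passes, and make your firmest assignment where binding and disruption agree.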